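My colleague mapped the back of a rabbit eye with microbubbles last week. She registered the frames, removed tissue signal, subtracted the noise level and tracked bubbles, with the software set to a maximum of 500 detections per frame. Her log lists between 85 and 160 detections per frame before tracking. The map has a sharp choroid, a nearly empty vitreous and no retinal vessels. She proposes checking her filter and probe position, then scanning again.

Her proposal is sound. A detection maximum can hide a faint layer when frames fill their allowance, since only the brightest candidates are then retained. Her busiest frame held 160 detections against an allowance of 500. The setting discarded nothing, and lifting it would return the same map.

She should start with the filter, because that needs no further animal time. A temporal high-pass filter suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency). At 15 MHz, a 50 Hz cutoff removes flow slower than about 2.5 mm/s along the beam. If she used one, she should lower it and inspect the retina again.

Probe position comes next. Rabbit retinal vessels occupy only a horizontal band, so a plane outside it can show excellent choroid alone. She should aim the new scan through that band. If the layer is still missing, sensitivity and actual perfusion remain to be examined. Meanwhile, her report should say that retinal vessels were not reconstructed with these settings.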